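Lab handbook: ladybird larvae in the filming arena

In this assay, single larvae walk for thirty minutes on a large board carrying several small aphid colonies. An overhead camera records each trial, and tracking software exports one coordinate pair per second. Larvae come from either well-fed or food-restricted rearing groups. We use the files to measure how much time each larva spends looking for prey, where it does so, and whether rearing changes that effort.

A quick split into searching and walking can make a larva that sweeps widely around colonies look as though it hardly searches. With only one search state, a pooled hidden Markov model assigns part of those sweeps to transit. A rearing effect on search scale can then be reported as an effect on effort.

1. Mark motionless periods and tracking failures as separate known states. Otherwise they distort the short steps that define tight search.
2. Pool all larvae. Individual fits make the states harder to compare, and two states per larva still permit only one search scale.
3. Fit both two and three movement states, with gamma step lengths and zero-mean wrapped Cauchy turning angles. Run about 25 plausible random starts for each, because fits can settle on local optima.
4. Order the three states by step length and directional persistence, calling them focused search, broad search and transit. The software's numbering is arbitrary.
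5. Plot the distributions and both sets of labelled paths, because BIC tends to favour extra states. Heavy overlap and looping paths labelled transit suggest that two are too few. Accept the third if it restricts transit to fast, straight walking, and keep two if it shows no coherent pattern.
6. Read the transition matrix. If tight search is nested within loose search, larvae should seldom switch directly between transit and focused search.
7. List focused, broad and total search for every larva, and test the rearing effect under both models. This is the essential comparison, since the undercount differs among individuals and no single multiplier repairs it.
8. To relate behaviour to colony distance, fit two logistic mixed models with larval random intercepts, one for search versus transit and one for focused versus broad search. Calculate P(focused) = P(search) × P(focused | search). This separates where larvae search from where they concentrate.
9. Check the footage for feeding before dropping the label "putative foraging". The middle state could include slow travel or be part of a continuum.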